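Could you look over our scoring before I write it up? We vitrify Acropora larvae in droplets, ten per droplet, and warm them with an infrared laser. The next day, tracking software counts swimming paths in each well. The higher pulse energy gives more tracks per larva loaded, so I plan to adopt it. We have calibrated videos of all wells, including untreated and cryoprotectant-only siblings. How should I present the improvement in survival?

Ranking by tracks alone could reward the pulse that breaks the most larvae. Pieces of a vitrified larva can apparently survive as normal-looking little swimmers, and your software would give each its own track. Evidence is sparse, so check this in your laser system.

First, filter the 24-hour videos to retain only normally shaped bodies travelling forward, counting each once. Then take sharp outlines of about 100 randomly chosen swimmers per energy and per control, rephotographing them if the video is too coarse. Fit ellipses and compute V = (4/3)πb²c, with b and c the major and minor semi-axes.

Overlay the volume distributions. A marked drop from untreated siblings that cryoprotectant alone does not explain points to breakage. This holds even in wells with fewer than ten tracks, since some larvae may have died while others split.

For each energy, present swimmers per 100 loaded beside median volume relative to controls. Where volume has fallen, that yield is only a ceiling on whole-larva survival. If the stronger pulse gives more but smaller swimmers, you have not shown an improvement.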